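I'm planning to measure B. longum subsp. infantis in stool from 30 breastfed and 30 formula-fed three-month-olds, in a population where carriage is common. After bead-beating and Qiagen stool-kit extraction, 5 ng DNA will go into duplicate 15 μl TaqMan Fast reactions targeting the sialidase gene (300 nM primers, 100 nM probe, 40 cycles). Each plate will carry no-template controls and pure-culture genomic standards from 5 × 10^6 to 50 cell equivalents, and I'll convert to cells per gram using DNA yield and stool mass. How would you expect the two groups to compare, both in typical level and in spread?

With a fixed 5 ng input, the first thing to check is whether the standards cover an organism that can range from absent to dominant. At roughly 3 fg per genome, even pure infantis DNA would give about 1.6 million copies, below your top standard. The bottom standard represents about 0.003% of the input, or roughly 10^5 cells per gram if you recover 10 μg of DNA per gram. That range comfortably covers the difference you're looking for.

I'd expect a higher typical level in the breastfed group, probably by orders of magnitude, because infantis specializes in consuming human milk oligosaccharides. As rough estimates, colonized breastfed infants should carry 10^9 to 10^10 cells per gram. Formula-fed infants will more often lie between undetectable and 10^8, with some high carriers, particularly after earlier breastfeeding or with oligosaccharide-supplemented formula.

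Both groups should span several logs and overlap. Breastfed infants will probably form a fairly tight high cluster, with a minority near or below detection because they never acquired the organism. Formula-fed values should be more diffusely scattered at lower levels. The breastfed group will probably vary more in absolute counts, but which varies more on a log scale depends on how many noncarriers each includes.

Plot every infant on a log axis, report detection frequencies, medians and interquartile ranges, and compare the groups with a rank test, treating values below quantification as ties.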